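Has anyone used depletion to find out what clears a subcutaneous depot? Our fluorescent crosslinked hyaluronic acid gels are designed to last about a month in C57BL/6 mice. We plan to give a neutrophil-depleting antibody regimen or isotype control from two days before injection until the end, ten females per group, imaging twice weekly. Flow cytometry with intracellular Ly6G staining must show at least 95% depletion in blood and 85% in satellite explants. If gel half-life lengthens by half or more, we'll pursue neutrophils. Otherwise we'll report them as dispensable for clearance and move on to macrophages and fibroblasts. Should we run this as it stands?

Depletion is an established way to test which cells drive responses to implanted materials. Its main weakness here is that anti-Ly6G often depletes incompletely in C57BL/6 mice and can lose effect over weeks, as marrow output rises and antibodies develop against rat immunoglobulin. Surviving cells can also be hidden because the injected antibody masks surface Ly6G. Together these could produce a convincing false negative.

Intracellular staining and satellite explants would expose masking and rebound. But could a false negative survive even when those checks pass? They count cells without measuring how much degrading activity remains, and they allow about one implant neutrophil in seven to stay. Those cells are continually replaced and can still release oxidants that cut hyaluronic acid. Over a month, that may be all the gel needs. Half-life could therefore barely move even if neutrophils normally do most of the work, and the isotype arm could not distinguish this from true dispensability.

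The study should not run as it stands. It needs a test that removes function from every arriving cell, so I would add gp91phox-deficient females, which lack the phagocyte oxidative burst, alongside matched C57BL/6 controls. Persistent gels would implicate oxidants and keep neutrophils in contention, without excluding other phagocytes.

Until then, similar curves would justify saying only that antibody depletion did not appreciably change clearance.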